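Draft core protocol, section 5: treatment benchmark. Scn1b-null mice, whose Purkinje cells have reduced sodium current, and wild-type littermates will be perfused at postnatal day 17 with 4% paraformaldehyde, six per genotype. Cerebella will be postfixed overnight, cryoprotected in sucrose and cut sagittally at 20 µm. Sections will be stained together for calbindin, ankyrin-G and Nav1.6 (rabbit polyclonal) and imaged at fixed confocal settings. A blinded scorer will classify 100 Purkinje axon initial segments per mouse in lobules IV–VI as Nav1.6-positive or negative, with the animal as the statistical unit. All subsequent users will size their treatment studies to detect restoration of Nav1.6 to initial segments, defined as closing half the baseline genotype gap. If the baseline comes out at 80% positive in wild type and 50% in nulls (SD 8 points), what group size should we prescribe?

Half of a 30-point gap is 15 points, which against an SD of 8 calls for six mice per group, assuming 80% power and a two-sided 5% test. Before everyone inherits that number, I need to know that the gap means what we think it does.

Counting 100 segments does not inflate the sample, since the animal is the unit. Joint staining, fixed settings and blinding cover batch and scorer effects, and ankyrin-G identifies segments independently of Nav1.6. Nulls typically die at around three weeks, but day 17 precedes most of that loss.

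What bothers me is the wild type. I would expect nearly every Purkinje initial segment to carry Nav1.6 by this age, so immaturity is a weak explanation for one in five being negative. The antibody has to reach a channel packed into a dense protein scaffold that has been crosslinked by perfusion and then overnight postfixation. Sodium channel staining at initial segments is notoriously sensitive to this, and good calbindin or ankyrin-G staining would not show that the channel epitope was accessible.

Would equal fixation cancel between genotypes? Not with a positive or negative score. If masking pushes signals toward the detection limit, null segments with somewhat less channel would drop below it more often, and reduced Nav1.6 would be read as absent Nav1.6. Reduced sodium current fits either reading. I cannot establish masking from these figures, but both the gap and its SD risk being products of fixation. If better detection shrank the gap to an illustrative 15 points with the same SD, we would need about 19 per group.

I would therefore prescribe no group size from this baseline yet. I would first repeat it in both genotypes with light fixation, such as 1 to 2% paraformaldehyde and a brief postfix, measuring Nav1.6 intensity within the ankyrin-G segment alongside the binary score. Six per group stands only if the gap and SD hold. I am confident that this check is warranted, though unsure how far the gap will move.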